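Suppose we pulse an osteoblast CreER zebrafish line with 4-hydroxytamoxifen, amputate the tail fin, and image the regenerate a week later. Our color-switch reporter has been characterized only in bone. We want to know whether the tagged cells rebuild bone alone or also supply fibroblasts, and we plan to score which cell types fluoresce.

A cell is scored only if it inherits the recombined reporter and shows detectable signal. For each cell type, therefore:

Expected count = tagged cells × fraction visible.

Zero fibroblasts can mean that either factor is near zero, and adding fish cannot separate them. The visible fraction is very low for mouse mitral cells with one reporter, perhaps through transgene silencing. Fin reporters could have comparable gaps.

Test the second factor by switching the reporter with a driver known to capture fibroblasts, then imaging week-old regenerates. Unless fibroblasts show clearly, repeat the original driver, pulse and amputation with a reporter that displays them before concluding "bone alone."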